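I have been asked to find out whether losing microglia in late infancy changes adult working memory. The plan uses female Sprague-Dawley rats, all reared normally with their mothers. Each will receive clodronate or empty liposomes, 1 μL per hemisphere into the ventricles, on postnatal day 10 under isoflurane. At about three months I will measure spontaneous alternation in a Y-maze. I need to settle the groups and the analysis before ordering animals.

The standard approach is to treat empty liposomes as a neutral baseline, and its flaw is that they are not neutral in newborns. Given on day 2 under cold anesthesia, they leave a lower percentage of amoeboid microglia in frontal cortex the next day than saline does. In a maternal separation experiment, that raises the unsettled possibility that the vehicle or procedure helps create the deficit. I would then need saline and uninjected animals in both rearing conditions before blaming stress alone.

My injections, however, are on day 10 under isoflurane. At that age empty liposomes produce no detectable change in microglial shape at 24 hours, and they are a reasonable control. I also have no stress effect to explain. I want to know what adding clodronate does, and my two groups differ in exactly that.

First, I will choose the number of animals from the smallest alternation difference worth detecting, and randomize females to both treatments within each litter.

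Second, I will keep volume, anesthesia time and time away from the dam the same for both groups.

Third, I will set aside a few pups per treatment for Iba1 staining a few days after injection, to confirm depletion.

Fourth, someone blind to treatment will record adult arm entries. Percent alternation is the number of consecutive entry triplets covering all three arms, divided by total entries minus two, with the result multiplied by 100. I will examine total entries too, in case activity differs.

Finally, I will compare treatments with litter as a random effect. Clodronate at this age lowers alternation in adult females, which would complicate a stress rescue experiment, but here it is the very effect I am measuring.

I will order animals for the two planned groups and use empty liposomes as the control.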